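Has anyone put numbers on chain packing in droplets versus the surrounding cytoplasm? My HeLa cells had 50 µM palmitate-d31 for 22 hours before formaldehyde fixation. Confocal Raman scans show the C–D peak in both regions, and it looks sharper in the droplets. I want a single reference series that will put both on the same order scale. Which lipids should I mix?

Most people reach for palmitic acid-d31 and oleic acid, but adjusting their ratio has not reproduced the sharp, ordered band of droplets like yours. Use the phospholipids DPPC-d62 and DOPC, which span nearly everything these cells show.

Measure dried films at DOPC/DPPC-d62 ratios from 0 to 8, normalize their C–D bands, and interpolate between them. Find the best-fitting ratio for each pixel, allowing for intensity, background and a sloping baseline. Your droplets should sit near pure DPPC-d62, with cytoplasm around 2–4. Anything peaking at lower wavenumber than the pure film is off the scale.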